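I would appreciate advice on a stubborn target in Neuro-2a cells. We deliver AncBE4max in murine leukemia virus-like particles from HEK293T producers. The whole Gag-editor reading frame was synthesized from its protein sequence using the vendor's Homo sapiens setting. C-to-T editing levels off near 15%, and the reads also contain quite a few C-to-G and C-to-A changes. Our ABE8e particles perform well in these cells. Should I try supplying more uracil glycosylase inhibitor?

Yes, that is a sensible next experiment. Weak editing can come from poor editor supply when the fusion retains native viral Gag codons, which can limit production of the whole protein. Your entire reading frame was designed for human expression, Gag included, so that cause is absent. Human codons are also the right choice for your mouse experiment, because translation happens in the HEK293T producers.

Follow the evidence in your reads. C-to-G and C-to-A products commonly arise when uracil glycosylase removes the deaminated base and the cell repairs the resulting abasic site. Additional inhibitor addresses that route directly.

Make your current particles alongside a version carrying extra inhibitor. Quantify Cas9 and p30 by ELISA to confirm that the addition has not reduced editor loading. Apply matched doses over a range, include untreated cells, and sequence the difficult target along with a few others. Score total editing, the C-to-T share and indels separately. If purity improves while total conversion stays low, look next at guide loading, cargo release and the target cytosine's position in the editing window.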